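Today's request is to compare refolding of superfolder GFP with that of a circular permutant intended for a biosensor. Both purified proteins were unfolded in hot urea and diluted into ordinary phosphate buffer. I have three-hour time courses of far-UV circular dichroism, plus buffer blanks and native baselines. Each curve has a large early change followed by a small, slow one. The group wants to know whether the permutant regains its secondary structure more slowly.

Does the slow part need special handling? If I were following green fluorescence, it might, because immature molecules can light up after folding. I would then compare that phase with dithionite reoxidation before counting it.

But these traces measure backbone structure, and oxidizing a chromophore inside an already folded barrel adds essentially nothing to them. I'll subtract the blanks and fit θ(t) = θ∞ + Σ Ai·exp(−ki·t) as usual, using as few terms as the data need. Every supported phase stays in my comparison of the two proteins' rates and amplitudes.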